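The size of any pool depends on outflow as well as inflow, so one count cannot tell you how much is passing through.

In yeast, an enzyme activated by cellular self-digestion serves as a running total of that process. A rapidly growing mutant can digest itself continuously yet show almost no extra enzyme, probably because each division dilutes the total.

On rodents given a tick-killing drug, a steady number of attached larvae suggests that none finished feeding. However, microscopy misses many, and newly visible larvae replace those that drop off. Collecting the fallen, fed larvae exposes the traffic. Both assays overlook what leaves.

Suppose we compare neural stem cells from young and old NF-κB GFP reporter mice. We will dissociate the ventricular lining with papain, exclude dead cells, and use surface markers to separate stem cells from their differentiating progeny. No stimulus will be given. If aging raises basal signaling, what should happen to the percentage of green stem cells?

Membership of the counted group can change, and if responders leave preferentially, those remaining look misleadingly quiet.

| Part | Yeast | Ticks | Brain |
|---|---|---|---|
| Process | Self-digestion | Feeding | Signaling |
| Tally | Active enzyme | Attached larvae | Green stem cells |
| Loss | Probably dilution | Detachment | Possibly differentiation |
| Unseen | Signal near background | Hidden feeders | Weak activity |

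The percentage could therefore rise, hold or fall, and a fall could wrongly sink the hypothesis. In blood stem cells it can drop with age despite increased signaling, possibly because faint activity escapes detection and strongly activated cells differentiate. Whether the brain behaves similarly needs testing.

Judge basal activity by endogenous phospho-p65 and target transcripts in fresh cells. Stimulate paired aliquots to see whether the reporter responds at both ages. Since departed cells cannot simply be gathered like ticks, record GFP in the progeny separately, and compare self-renewal of sorted positive and negative stem cells before interpreting the percentage.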